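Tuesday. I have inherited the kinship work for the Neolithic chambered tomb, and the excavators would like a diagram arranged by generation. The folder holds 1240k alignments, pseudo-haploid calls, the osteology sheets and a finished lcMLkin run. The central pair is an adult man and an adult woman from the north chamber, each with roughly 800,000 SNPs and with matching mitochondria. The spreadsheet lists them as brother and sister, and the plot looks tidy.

A mother and son would have matching mitochondria too. So the label rests entirely on k0, the estimated share of the genome with nothing identical by descent. lcMLkin can push that high enough to seat a parent and child among siblings, even with this many SNPs. I have no error rate or proven cause for that, but a wrong tree might never produce an obvious contradiction. I will check before drawing.

First, I'll impute everyone above about 500,000 SNPs individually in GLIMPSE, run ancIBD, and plot each pair's number of segments over 12 cM against their combined length. If she is his mother, a few very long segments should span nearly all the autosomes. If she is his sister, I expect more pieces covering about three quarters.

Next, I want a view that avoids imputation, so I'll divide mismatches by overlapping SNPs in windows along each chromosome. With the tomb's unrelated pairs averaging b, either relationship averages 0.75b. The shape is what counts. Mother and son hold that level throughout, while siblings also have long runs at b and 0.5b.

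I'll begin at 1 Mb and widen until the standard error, sqrt(p(1−p)/n) for n SNPs at rate p, is comfortably below 0.25b. Secure pairs of each kind at similar coverage will show me what noise looks like.

If the two views agree, they outrank the spreadsheet. If they disagree or are too sparse, the pair stays first degree, unresolved.

Siblings will share a row, and parent and child will take successive rows. For direction I need other relatives, since a son should be related to his father's family while his mother should not. Their adult ages at death cannot decide it, and I may have to leave it open.

Last, I'll test the tree against everyone's pairwise sharing and inspect runs of homozygosity, because close inbreeding would shift these expectations.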